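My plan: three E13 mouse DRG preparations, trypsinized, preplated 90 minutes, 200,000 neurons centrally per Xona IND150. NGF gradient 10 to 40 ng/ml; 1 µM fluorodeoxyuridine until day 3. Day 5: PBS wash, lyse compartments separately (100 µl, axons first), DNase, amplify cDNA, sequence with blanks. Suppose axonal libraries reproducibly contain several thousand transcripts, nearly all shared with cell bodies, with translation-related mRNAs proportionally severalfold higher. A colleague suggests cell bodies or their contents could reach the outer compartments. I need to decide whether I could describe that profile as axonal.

Microgroove isolation was developed largely with central neurons. It relies on somata being too large for the grooves, dendrites being too short to cross, and few migratory cells being present. DRG somata are also too large, and these neurons lack dendrites, so a 150 µm barrier is adequate.

Ganglia do contain Schwann cell precursors, which can follow axons through grooves. Axons hold so little RNA that a few dozen cells could matter. However, preplating and fluorodeoxyuridine both deplete them, making a predominantly glial profile unlikely by day 5. A nuclear stain and inspection of Sox10, Erbb3 and Fabp7 reads would reveal them.

Somatic lysate could also leak across, but washing and lysing axons first leave little opportunity. Moreover, dominant leakage would reproduce somatic proportions, rather than consistently raising translation-related mRNAs severalfold. Extensive overlap is expected, because axonal transcripts are made in the soma, and the blanks cover reagent background.

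The profile can therefore reasonably be described as axonal, given clean blanks, nucleus-free outer compartments and negligible glial markers. The enrichment is relative to each compartment's RNA pool, and any individual low-abundance transcript would need in situ confirmation.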